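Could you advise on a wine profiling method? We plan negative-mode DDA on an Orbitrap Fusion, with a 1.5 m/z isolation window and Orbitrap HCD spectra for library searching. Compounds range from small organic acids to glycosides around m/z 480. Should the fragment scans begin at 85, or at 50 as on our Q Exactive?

With such varied compounds, consider both ends of the scan. Widening a window doesn't always add information, because admitting lighter ions can reduce the yield of heavier ones.

In positive mode, a Fusion can respond poorly above about five times the first mass, probably owing to inefficient transmission. That means roughly 250 when starting at 50, against 425 at 85. Your glycosides could lose aglycone ions near 300, and their library matches with them. Results from other labs are mixed, and I can only suspect the same in negative mode.

I'd choose 85, then verify it. Run a small acid, catechin and quercetin glucoside at both starts, without changing energy or ion filling, and compare raw heavy-fragment intensities. Return to 50 if nothing is gained. Otherwise stay at 85, and try a separate injection from 50 for precursors under 250 to collect the acids' smallest fragments.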